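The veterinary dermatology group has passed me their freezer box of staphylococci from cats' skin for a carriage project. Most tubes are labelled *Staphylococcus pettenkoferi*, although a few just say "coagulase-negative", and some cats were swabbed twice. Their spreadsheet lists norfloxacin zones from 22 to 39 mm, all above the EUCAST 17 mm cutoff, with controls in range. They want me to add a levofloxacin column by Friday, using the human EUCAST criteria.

I could fill the column with "susceptible, increased exposure" (I), but the low end of that range bothers me. *S. pettenkoferi* centres on about 36 mm, and levofloxacin-resistant isolates can land at 22–25 mm. They lose a third of their diameter and still pass. Good controls tell me nothing about whether the cutoff fits this organism.

First I need species names for the vaguely labelled tubes, so that I can judge each zone against what is usual for its own species.

For *S. pettenkoferi*, I will mark everything below roughly 30 mm as pending and measure levofloxacin minimum inhibitory concentrations (MICs) by broth microdilution. This is the step that matters most. I cannot simply call the small zones resistant, because some may not be. If these were bloodstream or bone isolates awaiting treatment, I would consider MICs whatever the zone. I would also test any later isolate that fails the screen if its levofloxacin result is needed, since resistance can affect norfloxacin alone.

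Following EUCAST version 15, I will enter resistant for MICs above 1 mg/L, and I for those above 0.001 up to 1 mg/L. Anything I cannot test gets "not determined" with an explanation. Where broth and disc disagree, I will run a gradient strip and let confirmed resistance stand. Sequencing gyrA and parC would add support.

The 30 mm figure is an unvalidated precaution with sparse evidence behind it, and I should not assume it transfers to feline isolates. To check it, I will also measure MICs for large-zone isolates and plot zone against MIC for this species alone, with one isolate per cat. My trigger belongs near the lower edge of the main cluster. The screen's miss rate is the number of resistant isolates that passed divided by all resistant isolates, so I must ask whether any that failed were left out of the box.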